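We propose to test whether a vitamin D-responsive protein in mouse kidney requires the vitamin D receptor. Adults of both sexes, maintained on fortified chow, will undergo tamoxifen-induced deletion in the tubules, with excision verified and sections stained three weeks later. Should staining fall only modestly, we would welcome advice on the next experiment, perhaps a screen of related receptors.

Reviewer's comment: The pathway will have been running for months before it is cut, and established states can survive their causes. Yeast kept longer in slow culture can fare worse after transfer to near-zero growth, though nobody knows why. Here, protein induced by fortified chow might persist and be mistaken for compensation. Vitamin A-induced Stra6 outlasts its receptor by weeks in brain vessels, but for your target this is only a suspicion.

Before screening, try deleting ahead of induction. First confirm that withholding vitamin D lowers the protein and refeeding restores it, keeping blood calcium normal. Then deplete, delete and refeed, alongside Cre-negative littermates and a continuously fed cohort. If carryover is responsible, refed controls should recover while refed knockouts stay low.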